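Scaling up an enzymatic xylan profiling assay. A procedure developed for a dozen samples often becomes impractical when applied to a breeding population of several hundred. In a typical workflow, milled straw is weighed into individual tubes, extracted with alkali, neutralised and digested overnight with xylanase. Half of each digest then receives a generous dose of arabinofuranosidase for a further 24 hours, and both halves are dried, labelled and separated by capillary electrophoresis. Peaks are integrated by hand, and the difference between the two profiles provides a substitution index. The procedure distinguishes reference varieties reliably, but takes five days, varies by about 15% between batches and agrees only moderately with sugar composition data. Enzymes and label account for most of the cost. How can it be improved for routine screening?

I would first try dropping the arabinofuranosidase step. The xylanase profile already contains substituted and unsubstituted oligosaccharides, so once the peaks are assigned, their ratio gives an index from one run. This saves a day and an enzyme, halves the labelling and separations, and avoids subtracting two noisy measurements. Test it by recalculating existing traces, and keep debranching for peak assignment and unusual lines.

The remaining workflow can then be tightened.

- Move to deep-well plates, with about 5 to 10 mg of uniformly milled straw per well. A ratio tolerates approximate dispensing, provided digestion is complete.
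- Neutralise with a fixed volume of titrated acid and strong buffer, then spot-check the pH, a likely source of batch variation.
- Run a xylanase dose and time series on contrasting varieties, and use about twice the lowest dose giving a stable profile. A few hours may suffice.
- Dry only a small aliquot and label it in a few microlitres, checking that peak ratios hold as label is reduced.
- Automate integration using fixed windows aligned to internal migration standards.
- Randomise lines, duplicate about 10%, and include a blank and two reference straws in triplicate on every plate to correct for batch effects.

Moderate agreement with sugar composition is partly expected. The assay sees only extractable, digestible xylan, whereas acid hydrolysis includes the rest, plus arabinose from other polymers. Weight each peak by its arabinose and xylose residues, and compare against hydrolysates of the same alkaline extracts.

If your arabinofuranosidase is a GH62, the present index may also run low. Even a generous dose can leave arabinose in place when the neighbouring xylose carries arabinose or glucuronic acid, whereas a GH51 can remove it. This may not hold for every enzyme, so digest a reference sample with each separately before assigning peaks. Peaks shifted only by GH51 suggest crowded arabinose.

Validate the shortened method on 20 to 30 diverse lines over three days, looking for preserved rankings and batch variation well below the differences between lines. If overlapping peaks make debranching essential, titrate the more effective enzyme down and reserve it for shortlisted lines.

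If only the arabinose to xylose ratio matters, direct TFA hydrolysis and sugar analysis is simpler. For thousands of samples each season, consider near-infrared prediction, provided it validates on independent lines.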